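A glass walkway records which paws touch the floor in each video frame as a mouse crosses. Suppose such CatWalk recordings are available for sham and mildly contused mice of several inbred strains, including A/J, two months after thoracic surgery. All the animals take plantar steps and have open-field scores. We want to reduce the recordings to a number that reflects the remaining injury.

An injured mouse's score is its strain's baseline plus an injury effect plus noise. Subtracting concurrent same-strain shams removes the baseline, but helps only if injury moves the score.

Regularity index counts footfalls belonging to normal sequences. Healthy A/J mice manage only about half, so a mild lesion may simply exchange one irregular sequence for another. Their print positions are already abnormal too. We therefore need another property of the recording.

Contact durations can change without further disturbing order. Define support as 100 × time on a paw combination / total time analyzed. For A/J, put girdle support (forepaw pair alone or hindpaw pair alone) first and four-paw support second. That ranking is empirical and thinly supported, so pilot each strain and demote measures that fail to separate groups.

To reduce noise, average at least three uninterrupted crossings. A group difference has variance 2SD²/n, so 80% power at α = 0.05 requires n ≈ 16 × (SD/difference)² per group. Test two-sided, since support could shift either way. Slowness lengthens paw overlap, so check speed adjustment. Finally, distrust a null result that open-field scores contradict.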